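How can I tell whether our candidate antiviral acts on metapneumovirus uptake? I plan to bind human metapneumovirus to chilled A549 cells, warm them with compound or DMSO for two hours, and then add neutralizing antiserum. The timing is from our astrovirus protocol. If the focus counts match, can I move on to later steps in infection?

No, because even substantially delayed virus might catch up within two hours. That interval suits half-escape of one human astrovirus from one serum in Caco-2 cells, and even there, a particular monoclonal cuts it in half. Most bound infectious human metapneumovirus escapes antiserum inside 10 minutes in BEAS-2B cells, which is good reason to look early in A549.

Start with DMSO alone. Warm for 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes, and divide counts in antiserum wells by counts in matched wells without it. Plenty of foci at zero means you should improve neutralization or keep the plates colder, then repeat.

Once zero is clean, interpolate the 50% point between two warmed samples. If five minutes is already past it, try one, two and three minutes first. If the curve ends below half or is still going up, continue longer.

Call the result an escape time, and confirm any fold change from the drug with an antibody-free method. For your next compound plate, replace the two hours with times around your DMSO midpoint and use exactly the same antiserum treatment.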